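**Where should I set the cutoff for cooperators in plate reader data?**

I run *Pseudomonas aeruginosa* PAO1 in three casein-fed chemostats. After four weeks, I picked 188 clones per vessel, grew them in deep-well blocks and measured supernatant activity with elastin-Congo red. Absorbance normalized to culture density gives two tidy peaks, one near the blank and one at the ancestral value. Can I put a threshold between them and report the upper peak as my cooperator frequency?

**Best answer**

No threshold on that axis will establish cooperation. Your assay mainly measures LasB, just as a skim milk halo does. To feed on casein, cells also need the secreted aminopeptidase PaAP, which depends on both LasR and RpoS. Mutants in rpoS can sit in your upper peak while using everyone else's PaAP. Allow for them being as much as a quarter of the population.

Add a readout they fail, namely growth on N-acetyl-L-glutamate (NAG) as sole nitrogen source.

1. Pin fresh clones onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG, and score at 24 hours. Pin them also onto M9 agar with 0.1% adenosine as sole carbon source, and score at 48 hours. Use 37°C and include wild-type, lasR and rpoS strains. Barely visible growth counts as negative.
2. Combine these scores with your peaks. High-activity clones are provisional cooperators if they grow on both, rpoS-type cheaters if they fail NAG, and intermediates if they fail only adenosine. Low-activity, adenosine-negative clones are lasR-type if they grow on NAG and doubly deficient otherwise. Rerun the rest.
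3. Follow up uncertain clones and a sample of passes in liquid NAG, since leaky mutants can look normal on agar. From OD600 0.05, expect about 1.3 for wild type and under 0.1 for nulls at 18 hours. Calibrate your reader with the controls.
4. For each category, including cooperators, measure 24-hour casein monocultures and find m = ln(final CFU/initial CFU)/time.
5. Seed marked clones at 1% against 99% cooperator for 24 hours. Poor monoculture growth together with w = m(clone)/m(cooperator) above 1 confirms cheating.
6. Sequence rpoS, lasR and psdR in some clones. Use psdR-matched competitors, because that gene's uptake advantage is nonsocial.

Total the three cheater categories and list intermediates apart. The NAG proxy is unexplained and rests on limited serial transfer work, so let steps 4 to 6 establish how well it performs for your chemostats.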